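A quality check can pass while the product fails, if the product has requirements that the check never tests.

For instance, donors' B cells are often ranked by how strongly the cytokine IL-13 activates the messenger protein STAT6. Some carry much of a truncated receptor that permits this activation but inhibits the next day's response, so they rank too high.

Likewise, an independently driven fluorescent reporter shows that a gene repair construct is present. The repaired protein may nevertheless be nearly absent, possibly because the reporter's promoter interferes with the gene's own. Both checks certify something easier than the goal.

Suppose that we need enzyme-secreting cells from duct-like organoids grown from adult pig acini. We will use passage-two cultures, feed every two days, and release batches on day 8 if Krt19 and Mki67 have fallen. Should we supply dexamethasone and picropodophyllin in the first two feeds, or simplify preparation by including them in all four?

Our release test asks less of the cells than the experiment will, so incomplete conversion can slip through. Declining ductal and proliferation markers stand where STAT6 and fluorescence stood, with enzyme production as the untested requirement. The schedules could look equivalent, and convenience would then select the poorer one.

In mouse organoids, both drugs are useful for starting redifferentiation but oppose later maturation. Either schedule lowers Krt19 and Mki67, yet continuous dosing blunts the late Amylase and Cpa1 increase. The mechanism is unknown, and the effect in pigs is only a suspicion, so provisionally prefer the shorter exposure and verify it.

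1. Feed 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2.
2. Replace the medium completely, without either drug, on days 4 and 6.
3. Run continuous-treatment and base-only wells alongside.
4. Measure Amylase and Cpa1 on days 0, 4 and 8, and adopt the schedule that raises them most.
5. Confirm amylase secretion in response to ceruletide.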